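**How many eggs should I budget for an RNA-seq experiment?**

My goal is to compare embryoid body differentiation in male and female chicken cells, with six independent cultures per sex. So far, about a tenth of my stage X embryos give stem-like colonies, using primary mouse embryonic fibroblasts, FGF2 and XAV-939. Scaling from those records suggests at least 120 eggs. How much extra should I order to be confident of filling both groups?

Switch to inactivated STO feeders before calculating the order. Your yield is typical of primary fibroblasts in this medium, so buying more eggs mostly buys more differentiated wells. Add IWR-1 alongside XAV-939 and use 4 ng/mL FGF2, remembering that the extra inhibitor cannot rescue your present feeder. Most embryos should then succeed, although support for this is limited. Measure your own success fraction in a pilot, divide twelve by it, and allow extra for infertility and uneven sexes. Start embryoid bodies early, since these cultures survive only several passages.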